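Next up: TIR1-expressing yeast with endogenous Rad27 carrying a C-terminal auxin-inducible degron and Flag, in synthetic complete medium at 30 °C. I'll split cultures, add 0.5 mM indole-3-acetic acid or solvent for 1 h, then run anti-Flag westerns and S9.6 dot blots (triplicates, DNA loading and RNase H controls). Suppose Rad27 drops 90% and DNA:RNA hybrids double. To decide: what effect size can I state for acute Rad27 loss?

The comparison is between two halves of one tagged culture, so the baseline deserves consideration. A C-terminal tag could impair Rad27, and TIR1 can cause some degradation without auxin. However, if the untreated cells were already effectively null, removing 90% of the remaining protein should do little. The doubling argues that the tagged protein was doing substantial work. Partial impairment remains possible, but it would probably narrow the contrast, and the tag is present on both sides.

Indole-3-acetic acid can also affect yeast growth, particularly in acidic synthetic medium. To explain this result, it would have to double hybrids by itself within an hour. That is much less likely than an effect of losing an enzyme that processes RNA-primed Okazaki fragments, and treating the untagged parent would be a simple confirmation.

Provided the signal is RNase H-sensitive and within the blot's linear range, the supported statement is that roughly 90% depletion of Rad27 after 1 h of auxin raises DNA-normalised hybrid signal about twofold relative to the solvent-treated degron strain. Give the interval from the three paired ratios. This is a valid effect size for acute depletion, though a complete null compared with wild type could differ.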